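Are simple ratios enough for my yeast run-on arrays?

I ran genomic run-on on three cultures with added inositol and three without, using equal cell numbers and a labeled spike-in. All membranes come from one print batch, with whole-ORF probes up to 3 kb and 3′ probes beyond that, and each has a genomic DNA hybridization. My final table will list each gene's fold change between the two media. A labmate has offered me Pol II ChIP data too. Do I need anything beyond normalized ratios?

**Best answer**

Each entry in your table compares a gene with itself, so ORF length and probe are identical in the numerator and denominator. Ordinary normalized ratios are the right analysis.

Extra work is needed when people compare the rates of different genes. Run-on signal drops with ORF length faster than Pol II ChIP signal, even after division by genomic DNA, which flatters short genes. In that setting you would subtract the difference between the assays' length curves within each probe design. For your question, a gene's constant bias factor b simply cancels:

(b × rate without inositol) / (b × rate with inositol) = the true fold change

You can proceed as follows.

1. Subtract background and flag saturated or damaged spots. Flag signals close to background too, since tiny denominators give unstable ratios.
2. Divide every run-on value by the genomic DNA value for that spot on that membrane. This accounts for differences in the probe available for hybridization.
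3. Put the samples on a common scale using the spike-in. Forcing their totals to match could conceal an overall change in transcription.
4. Take log2 values and check that replicates agree within each medium.
5. For each gene, subtract the mean log2 value with inositol from the mean without it. Raise 2 to this difference to obtain the fold change.
6. Test the differences using the biological replicates, for example with a moderated t-test, and control the false discovery rate. Report confidence intervals alongside the estimates.

Sorting the table by fold change is fine, because the constant factor has already dropped out of every row. As usual, reading signal changes as rate changes assumes similar elongation speed in both media, and double-stranded probes report both strands. Your labmate's ChIP is not needed for this calculation.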